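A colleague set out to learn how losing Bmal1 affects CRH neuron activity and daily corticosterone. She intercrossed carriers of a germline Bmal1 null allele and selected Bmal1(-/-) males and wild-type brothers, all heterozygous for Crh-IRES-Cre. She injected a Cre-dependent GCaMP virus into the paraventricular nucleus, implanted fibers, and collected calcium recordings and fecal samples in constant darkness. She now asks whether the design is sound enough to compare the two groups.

The Bmal1 allele here is a germline null, so these mice lack functional BMAL1 whatever Cre does. Cre only switches on the calcium sensor, and keeping it heterozygous is appropriate.

Copy number becomes a concern when Crh-IRES-Cre must itself delete the gene. In Bmal1(fl/fl) mice, one copy can leave BMAL1 in paraventricular CRH neurons and corticosterone rhythms intact. That design calls for Crh(Cre/Cre) knockouts and homozygous Cre-only controls. Reports differ between labs, so anyone using it should check deletion by co-staining CRH and BMAL1. Her experiment has no floxed Bmal1 to recombine, and a second copy would add nothing to the knockout.

She should proceed with the animals she has. After the usual confirmation of genotypes, sensor expression and fiber placement, she can calculate amplitude and peak time for each mouse and compare the groups. Looking at individuals matters because averaging can make scattered peaks appear flat. Her conclusions should refer to body-wide Bmal1 loss, since the suprachiasmatic and adrenal clocks are disabled too.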